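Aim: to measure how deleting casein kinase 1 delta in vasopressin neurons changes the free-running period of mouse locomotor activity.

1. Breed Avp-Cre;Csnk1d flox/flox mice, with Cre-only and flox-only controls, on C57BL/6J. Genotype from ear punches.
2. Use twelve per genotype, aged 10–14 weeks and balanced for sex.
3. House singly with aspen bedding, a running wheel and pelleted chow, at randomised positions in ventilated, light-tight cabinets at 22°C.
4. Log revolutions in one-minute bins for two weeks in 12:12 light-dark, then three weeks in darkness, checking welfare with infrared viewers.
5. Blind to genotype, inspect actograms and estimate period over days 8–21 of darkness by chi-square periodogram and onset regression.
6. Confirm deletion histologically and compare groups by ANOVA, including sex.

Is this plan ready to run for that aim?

A period difference can be assigned to the deletion only if we account for what else these mice carry. An Avp-Cre allele may itself disturb vasopressin expression, and loxP sites could affect Csnk1d before any recombination. The Cre-only and flox-only groups address those possibilities on the same background, and histology checks that deletion occurred where expected. Vasopressin neurons outside the suprachiasmatic nucleus will also be affected, but the aim concerns vasopressin neurons generally, so that is appropriate.

We might next worry about the wheel, because running feeds back on the clock and the genotypes may run different amounts. That influence is generally modest, however, and the revolution counts would expose a large activity difference. Period comes from the timing of activity, so a mouse that runs less does not automatically appear to have a slower clock. Light-tight cabinets and infrared checks remove the obvious timing cues, while randomised positions keep local noise or warmth from tracking genotype.

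What about the transition into darkness? Mutants could entrain at a different phase, but a shifted starting point changes the intercept of the onset regression and leaves its slope alone. Discarding the first week avoids most transients. Some influence of the previous lighting may persist, yet we are measuring period after a defined, shared schedule, and continuing drift would show as curvature in the actograms. Fourteen days of one-minute bins should resolve differences of roughly a few tenths of an hour. If deletion spreads activity out or blurs its onset, the periodogram provides an estimate that does not depend on identifying onsets, and inspection will reveal split or absent rhythms.

None of these risks seems likely to undermine the measurement, because each is either controlled or visible in the records we will already collect. I am fairly confident that the design will show how this deletion changes the free-running period of wheel-running activity, with little risk of a misleading attribution. We should go ahead as planned.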